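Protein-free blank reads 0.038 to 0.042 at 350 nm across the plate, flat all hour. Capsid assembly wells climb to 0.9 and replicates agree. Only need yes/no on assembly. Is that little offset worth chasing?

No, about 0.04 is normal background from the plate and buffer, and yours is flat and tiny beside 0.9. Subtract the mean blank and call it a yes. If this is a new construct or condition, check one sample by negative stain, since aggregates also scatter.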